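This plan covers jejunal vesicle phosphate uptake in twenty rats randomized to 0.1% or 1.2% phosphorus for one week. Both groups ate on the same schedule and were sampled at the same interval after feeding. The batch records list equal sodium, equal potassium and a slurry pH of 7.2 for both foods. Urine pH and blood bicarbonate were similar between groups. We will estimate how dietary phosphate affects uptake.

Uptake differences reflect everything that differs between diets. When phosphate comes solely from dihydrogen salts, that includes acidity, and a pH-matched salt blend is needed. Evidence that acidity reverses the response is mixed, and checking it takes both formulations fed together. Our foods already share a pH, and the animals' acid-base measurements agree, so no additional control is required.

We will average technical replicates within each rat, compare groups by Welch's t-test, and report the difference and its 95% confidence interval as the effect of dietary phosphate on vesicle uptake.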